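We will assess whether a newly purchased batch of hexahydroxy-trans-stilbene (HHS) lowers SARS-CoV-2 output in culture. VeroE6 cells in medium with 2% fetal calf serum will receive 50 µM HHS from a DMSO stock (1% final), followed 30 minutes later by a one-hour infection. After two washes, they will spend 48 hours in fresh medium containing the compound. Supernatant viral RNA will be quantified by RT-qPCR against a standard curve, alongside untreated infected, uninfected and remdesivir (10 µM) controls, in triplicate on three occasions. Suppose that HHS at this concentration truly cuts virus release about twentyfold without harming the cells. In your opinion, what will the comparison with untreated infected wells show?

The measured RNA originates in infected cells, where treated wells differ from untreated ones by 1% DMSO as well as HHS. The solvent could alter entry or metabolism, but VeroE6 cells generally tolerate this concentration, and any shift in yield is likely to be roughly twofold or less. Concealing the effect would require a twentyfold increase. A matched DMSO control would sharpen the attribution, but is unlikely to change the result.

In the supernatant, newly released genomes join residual inoculum and RNA from dying cells. Carryover would need to approach 5% of the untreated yield to halve the apparent effect, which is unlikely after two washes and 48 hours of amplification. RNA from dying cells should broadly track the extent of infection, while packaged RNA is fairly stable in both groups.

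Finally, HHS or its oxidation products could accompany the RNA and inhibit reverse transcription or PCR, exaggerating the reduction. Routine extraction should leave too little of a 50 µM small molecule for this to matter.

The HHS wells should therefore contain roughly twentyfold less viral RNA than untreated infected wells, or about 5% of their value. That corresponds to 1.3 log units, or a Ct about 4.3 cycles later.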